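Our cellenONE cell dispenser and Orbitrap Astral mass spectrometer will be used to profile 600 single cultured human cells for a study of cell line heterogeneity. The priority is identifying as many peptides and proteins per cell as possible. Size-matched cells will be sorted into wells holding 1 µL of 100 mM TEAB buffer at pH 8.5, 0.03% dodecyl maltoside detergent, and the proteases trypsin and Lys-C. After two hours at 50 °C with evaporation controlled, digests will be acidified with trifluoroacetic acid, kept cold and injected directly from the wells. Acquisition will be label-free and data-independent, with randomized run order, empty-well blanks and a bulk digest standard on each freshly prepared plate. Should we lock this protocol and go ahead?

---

With only a few hundred picograms of protein per cell, my first concern is loss to surfaces. Is that controlled? One well, no transfers and dodecyl maltoside address it well. Is 50 °C too harsh for the proteases? They will gradually lose activity, but two hours is short and warmth helps unfold their substrates. Drift while plates await injection is also reasonably covered by cold acid, randomization and standards.

What happens to cysteines, given that nothing reduces or alkylates them? Inside the cell, most are kept reduced by millimolar glutathione and enzymes. A cell of about 2 picoliters lysed into 1 microliter is diluted 500,000-fold, so 5 mM glutathione becomes 10 nM. Dissolved oxygen remains near 200 µM. At pH 8.5, roughly half of exposed thiols are reactive thiolates, and they spend two warm hours in a droplet with ample access to air. Trace metals can catalyze their oxidation, while native disulfides simply stay linked. Acidification slows further oxidation but reverses none of it, and disulfide-linked peptides will escape an ordinary search.

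Would that loss be large enough to matter? Cysteine makes up about 2 percent of residues, so the chance that a 12-residue peptide contains one is one minus 0.98 to the twelfth power, or about 22 percent. Up to a fifth of candidate peptides is therefore vulnerable. Protein counts would suffer less, since most proteins offer other peptides. Blanks and bulk standards would not flag a loss shared by every cell. TCEP could recover the disulfide-bound portion without cleanup, and cold acid would then preserve the thiols without alkylation, though laboratories report mixed results on whether reduction alone raises identifications.

I would hold off locking the protocol and add about 1 mM TCEP for the last 15 minutes of digestion, late enough to spare trypsin's own disulfides. First I would compare it with the current method on one split plate, searching cysteine as unmodified, and adopt it if total identifications rise. I am fairly sure cysteine peptides are at risk, though less sure how many proteins will be gained.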